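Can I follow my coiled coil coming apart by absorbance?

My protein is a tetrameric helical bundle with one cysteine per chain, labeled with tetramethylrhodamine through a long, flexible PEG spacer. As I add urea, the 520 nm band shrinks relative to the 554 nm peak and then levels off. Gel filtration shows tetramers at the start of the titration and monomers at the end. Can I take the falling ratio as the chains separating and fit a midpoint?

Rhodamines form the stacked pairs that absorb at 520 nm only when they are both close together and free to align. With almost no linker, dyes on a rigid bundle may stack better after it loosens, and separation must then be read from homo-FRET anisotropy.

Your long PEG spacer already lets the dyes align in the intact tetramer, so the usual reading applies. The shrinking band reflects chains separating, as your gel filtration supports. Plot A520/A554 against urea, fit a sigmoid, and report the apparent midpoint with your protein concentration.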